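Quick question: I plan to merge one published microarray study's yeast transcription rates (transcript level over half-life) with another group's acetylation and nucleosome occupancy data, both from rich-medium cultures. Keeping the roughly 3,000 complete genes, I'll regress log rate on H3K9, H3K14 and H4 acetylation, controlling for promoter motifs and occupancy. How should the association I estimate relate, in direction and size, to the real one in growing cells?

Your estimate should have the same overall direction as the real association, which I expect to be positive, and be of broadly similar size, though probably somewhat weaker.

My first thought is whether it could depend on which transcription study you picked, since arrays differ between platforms and laboratories. To create or reverse the association, though, that study's errors would have to track another group's acetylation measurements across thousands of genes, strongly enough to rival the biology. Yeast transcription rates span orders of magnitude, and the broad ranking is stable in rich medium, with ribosomal protein and glycolytic genes near the top and repressed genes near the bottom. Your sources share that growth condition, and coming from separate laboratories makes shared technical errors less likely. Another dataset would shift the coefficients, but I wouldn't expect it to change the conclusion.

So what does the noise do? Dividing transcript level by half-life combines two imperfect measurements. Random error in that log rate lowers R-squared and widens the intervals without systematically changing the slopes, and 3,000 genes leave you plenty of precision. Any compression of the expression array's range would flatten the slopes somewhat. Random error in acetylation also tends to pull the overall association towards zero.

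Since the three marks tend to occur together, their combined contribution will be better determined than their separate coefficients. I'd go ahead with the merge and report the variance they jointly explain beyond motifs and occupancy, treating it as a reasonable, probably conservative estimate for these genes in growing cells.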